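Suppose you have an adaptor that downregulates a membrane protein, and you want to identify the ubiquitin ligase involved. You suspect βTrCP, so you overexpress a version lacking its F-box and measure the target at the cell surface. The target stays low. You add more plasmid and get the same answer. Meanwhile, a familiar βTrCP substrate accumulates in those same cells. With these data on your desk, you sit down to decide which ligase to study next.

The control and the target are different substrates, and that is what an experienced eye catches. This construct can rescue one βTrCP substrate while failing on another at any dose you try. Perhaps it blocks proteasomal destruction but permits lysosomal routing, or perhaps its side effects distort the assay. We don't know, and the evidence is too limited to say how common this is. Your result is inconclusive, and you resolve it as follows.

Begin with the arithmetic. For every treatment and cell line, divide the signal without adaptor by the signal with adaptor. An inactive adaptor scores one. Then apply MLN4924 and, separately, dominant-negative Cullin1. Rescue by both directs you toward the SCF family.

Now comes the decisive part. Use CRISPR to eliminate βTrCP1 and βTrCP2 together, because their functions overlap and partial depletion may leave plenty. Read the sequence of every allele, subcloning when traces are mixed, since cell lines can carry extra copies and antibodies can mislead. Should poor growth prevent you from recovering clones with early cuts, aim at the WD40 repeats, accepting that some function might survive.

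Then put each paralog back stably, on its own. Why separately? Because paralogs that are redundant for NF-κB substrates may differ for your adaptor. HIV-1 Vpu, for instance, depends chiefly on βTrCP2. A score that collapses toward one and recovers with add-back tells you that the ligase is required, though it does not tell you what gets ubiquitinated.

If you have a ligase-binding mutant, compare it with wild type throughout. Expect their difference to disappear and return with βTrCP. Activity that both keep suggests another pathway. But mutations can break several contacts, as Vpu's serine mutant can with AP-1 and AP-2, so a stubborn gap does not condemn your knockout.

Finally, carry dependent and insensitive control targets, titrate your own target, and measure both surface and total protein. When a verified double knockout rescues the dependent control and your target still goes down, you may turn to other ligases.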